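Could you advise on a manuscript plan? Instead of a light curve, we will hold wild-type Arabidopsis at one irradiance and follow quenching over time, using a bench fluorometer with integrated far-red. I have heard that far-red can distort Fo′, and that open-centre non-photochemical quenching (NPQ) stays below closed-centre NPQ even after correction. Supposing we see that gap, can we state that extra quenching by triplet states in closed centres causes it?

No, triplet quenching is only a candidate, competing with the possibility that the decay rates do not simply add. The gap itself is real: corrected open-centre NPQ is roughly a third lower in wild type, and relaxation during reopening does not explain it.

Integrated far-red can strengthen the measuring light, raising Fo′ and exaggerating that gap. Cycle it over an inert standard and a blank. Should either move, try removing the blank offset and dividing far-red readings by the standard's residual on/off ratio, then verify with a brighter standard. Report any surviving gap, and offer both explanations as possibilities.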